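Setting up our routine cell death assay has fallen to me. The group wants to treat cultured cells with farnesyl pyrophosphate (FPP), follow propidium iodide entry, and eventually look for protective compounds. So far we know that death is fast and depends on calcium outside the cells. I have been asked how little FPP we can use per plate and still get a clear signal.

The cells need calcium to die, but it does not have to arrive with the lipid. That matters because FPP can precipitate in a well that already holds calcium. With Tyrode's buffer I would budget 30–60 µg/mL for detectable death, whereas saline with late calcium should need nearer 10. Those figures apply to P815 cells, so I must titrate ours in closely spaced steps.

My sequence will be two calcium-free washes, resuspension in 0.9% NaCl with the dye, and a baseline reading. FPP in saline goes in next. Exactly 10 minutes later, I bring each well to 2 mM CaCl₂, mix, and read twice a minute for 60 minutes, expressing everything as fold over baseline. Nothing should rise during the wait, or in wells given only calcium.

Precipitation is the likely explanation, though it is unproven because the buffers differ in other ways. I can check by reversing the order in saline and examining both sets of wells microscopically. If the group later wants to model tissue, calcium stays in throughout.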